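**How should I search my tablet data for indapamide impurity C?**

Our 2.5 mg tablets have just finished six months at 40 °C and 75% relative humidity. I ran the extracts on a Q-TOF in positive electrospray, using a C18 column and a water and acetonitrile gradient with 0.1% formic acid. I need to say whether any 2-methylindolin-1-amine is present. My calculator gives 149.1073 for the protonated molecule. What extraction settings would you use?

**Best answer**

Make 147.0917 your first trace. N-aminoindolines are easy to oxidise, and this one can turn up mostly as [M+H−2H]⁺, calculated by taking 2.01565 from [M+H]⁺. The hydrogens may be lost in the source or in solution. Either way, looking only at 149.1073 could have you reporting a false negative.

Pull out the two masses as separate chromatograms. Try ±0.003 Da for each, then adjust to the mass error you actually see.

Next, make up a fresh standard and run it in full scan at low collision energy. Spike it into placebo extract too, and keep the ion whose signal-to-noise ratio is consistently best there. My suggestion has only a single compound and instrument behind it, so I cannot tell you how much sensitivity you will gain. If your standard disagrees, believe your standard. Do not reject a peak near the detection limit just because the minor ion has vanished.

Before you call anything impurity C, match its retention time. Aged tablets could contain 2-methylindol-1-amine, whose ordinary protonated ion is identical in formula to your 147.0917 target. Extra resolving power will not help, so get that standard as well if you can. When 147 and 149 rise and fall together, oxidation probably happened after the column. A 147 peak at another time points to a different substance in the extract.

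You should also verify that the response and the ratio of the ions hold steady from low to high concentration, between solvent and placebo, and from first injection to last.

If you still see no amine, try 145.0760, which corresponds to losing four hydrogens, and rerun in negative mode for 4-chloro-3-sulfamoylbenzoic acid at 233.9633. Set what you find against the drop in indapamide, measured at its normal [M+H]⁺. Hydrolysis can occur without leaving detectable amine behind.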